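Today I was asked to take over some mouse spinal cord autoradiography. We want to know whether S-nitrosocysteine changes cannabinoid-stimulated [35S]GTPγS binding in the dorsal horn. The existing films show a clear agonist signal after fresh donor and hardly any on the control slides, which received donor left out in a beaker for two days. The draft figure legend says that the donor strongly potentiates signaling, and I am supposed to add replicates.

Those nearly blank controls received two-day-old donor, which catches my eye. Such stock can almost eliminate agonist responses in brain sections, so our potentiation might be a suppressed reference. Spinal cord needs its own check. I will test aged stock separately against untreated and pH-matched vehicle sections across several receptors, subtracting each condition's basal binding. Broad suppression rules it out as a control. I will judge fresh donor against untreated tissue, then seek reversal with 1 mM dithiothreitol during labeling and agreement with fresh S-nitrosoglutathione before calling any effect specific.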